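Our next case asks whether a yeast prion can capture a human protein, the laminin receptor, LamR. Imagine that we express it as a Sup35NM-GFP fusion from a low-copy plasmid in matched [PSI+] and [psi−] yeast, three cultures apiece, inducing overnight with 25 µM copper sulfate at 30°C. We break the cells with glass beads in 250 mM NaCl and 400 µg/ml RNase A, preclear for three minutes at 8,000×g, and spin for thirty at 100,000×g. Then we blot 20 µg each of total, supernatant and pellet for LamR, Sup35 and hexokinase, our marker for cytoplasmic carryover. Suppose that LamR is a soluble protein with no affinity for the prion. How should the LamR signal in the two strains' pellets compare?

The LamR blot reports where the whole fusion protein goes, so any part of that fusion can carry the signal into the pellet. One part is Sup35NM, which contains the very domain that builds the [PSI+] prion. In [PSI+] cells, existing Sup35 aggregates efficiently recruit newly made NM, generally even when it is attached to a soluble protein. Overnight expression gives ample time for this, and the aggregates should withstand 250 mM salt and RNase. Much of that material should remain through the brief preclear and sediment at 100,000×g. In [psi−] cells there are no such seeds, and modest expression should leave most of the fusion soluble.

GFP might also aggregate or stick to the prion, but it is normally soluble in yeast and has no particular affinity for Sup35. Its own aggregation would affect both strains, and any weak sticking would be minor beside templated recruitment through NM.

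The planned controls would not expose the problem. Hexokinase would stay in the supernatant, indicating clean fractionation, while Sup35 would shift to the pellet in [PSI+], confirming prion status. Everything would look like specific capture even though LamR contributed nothing.

The LamR signal should therefore be much stronger in the [PSI+] pellet, with corresponding depletion from the supernatant, and weak in the [psi−] pellet, despite LamR having no affinity for the prion. To test capture, LamR should be expressed without Sup35NM, either untagged or as LamR-GFP, in both strains, with GFP alone as a negative control and Sup35NM-GFP as a positive control. Only [PSI+]-dependent pelleting of the NM-free protein would support capture of LamR itself.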